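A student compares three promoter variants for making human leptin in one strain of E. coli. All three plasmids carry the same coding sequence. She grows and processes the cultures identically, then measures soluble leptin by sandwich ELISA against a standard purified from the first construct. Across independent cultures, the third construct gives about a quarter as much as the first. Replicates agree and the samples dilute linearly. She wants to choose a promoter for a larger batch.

**1. When can a shared ELISA standard mislead?**

It can mislead when sample and standard are different protein variants. Readings may be severalfold off even if each antibody alone binds both well, possibly because capture alters the detector's binding site. Each variant then needs its own standard.

**2. Does that apply here?**

No. Only the promoters differ. The coding sequence, host and processing are the same, so the standard already matches every sample.

**3. What should she do?**

She should read all samples from the one curve, multiply by their dilution factors, and choose the promoter with the best reproducible yield.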